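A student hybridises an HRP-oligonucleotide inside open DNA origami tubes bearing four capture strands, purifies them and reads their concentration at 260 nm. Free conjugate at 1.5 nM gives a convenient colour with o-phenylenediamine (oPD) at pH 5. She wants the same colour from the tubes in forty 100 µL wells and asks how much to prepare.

**1. What would a quick answer of 6 pmol get wrong?**

It treats each tube as one free enzyme. Absorbance counts empty tubes too, and confinement may alter turnover. Tubes can be about fivefold less active with oPD, and worse with tetramethylbenzidine, despite four capture strands.

**2. Should she simply multiply by five?**

No. Well-loaded closed cages can give roughly tenfold higher turnover than free HRP with ABTS at pH 7.5. Findings vary between labs for untested reasons, so she must check her own tubes. She should pilot 0.1 to 40 times the free concentration in her oPD buffer, using independent loadings. The free reference should contain empty, non-capturing origami, and a mock loading without capture strands will reveal leftover enzyme.

**3. How does the pilot set the amount?**

From blank-corrected initial slopes, she calculates r, the rate per mole of origami divided by the rate per mole of free conjugate. She needs 1.5/r nM. If r were 0.25, that would mean 6 nM, or 24 pmol before repeats and purification losses.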